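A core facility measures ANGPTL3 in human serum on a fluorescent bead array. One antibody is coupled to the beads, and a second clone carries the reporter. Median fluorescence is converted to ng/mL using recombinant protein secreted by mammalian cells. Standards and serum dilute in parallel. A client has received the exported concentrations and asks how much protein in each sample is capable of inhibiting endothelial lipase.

Let T and M be the mass concentrations of trimer and monomer. A bead gains reporter signal whenever a molecule carries both epitopes, as either form does. Against a trimer standard, the reading is approximately T + rM, where r is the monomer's relative response.

Inhibition requires trimers, so the overstatement is 1 + rM/T. Serum appears to contain more monomer than trimer, making this factor exceed two when r is near one. Dilution scales both terms equally, so parallelism reveals nothing.

To drive r towards zero, put the same N-terminal monoclonal on the bead and the reporter. Capture then occupies a monomer's only site, while a trimer keeps sites free. Calibrate with trimer verified by mass photometry.

Test this on size-fractionated serum. A wild-type spike should raise the early trimer peak, while monomeric L124A should raise the original assay's later peak and barely affect the new signal. Larger oligomers still count, and ANGPTL3/8 may, so test that complex and correct for it.

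Report trimer beside total. Monomer predominance rests on few donors, so check the ratio in these samples.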